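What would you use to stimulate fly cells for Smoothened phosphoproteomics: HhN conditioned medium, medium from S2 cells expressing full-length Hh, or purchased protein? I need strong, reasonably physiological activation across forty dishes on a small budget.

I'd use HhN conditioned medium. It lacks cholesterol but reliably drives Smoothened phosphorylation and is cheap at this scale. Full-length medium is usually weaker, so choose it only if lipidation is your question. Purchased protein is costly, and most is vertebrate Shh, a poor substitute.

Induce HhN cells with 0.5 mM copper sulphate for two to three days, then clear, pool and freeze enough for all forty dishes. Make control medium from parental cells with identical copper treatment.

Start with a 1:1 mix with fresh medium for four hours, or 30 to 60 minutes for early sites. Pilot a thawed aliquot and choose the lowest dose giving a full Smoothened mobility shift, lysing with phosphatase inhibitors. S2 cells lack Ci, so use Clone 8 cells if transcriptional feedback matters.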